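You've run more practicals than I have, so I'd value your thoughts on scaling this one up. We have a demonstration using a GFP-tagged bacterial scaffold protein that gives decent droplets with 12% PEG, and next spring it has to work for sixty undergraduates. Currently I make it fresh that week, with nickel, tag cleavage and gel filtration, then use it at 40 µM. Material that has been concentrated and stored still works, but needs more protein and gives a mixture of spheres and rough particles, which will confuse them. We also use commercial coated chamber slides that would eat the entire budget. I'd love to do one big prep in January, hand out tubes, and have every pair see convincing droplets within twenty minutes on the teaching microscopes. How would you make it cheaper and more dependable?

One January prep should work if you freeze it promptly and concentrate it as little as possible. The rough particles and weaker activity suggest aggregation during concentration or storage.

1. Run a pilot now, comparing unconcentrated and concentrated protein, each fresh and snap frozen. Try storage buffer with about 300 mM salt and 10% glycerol, checking that droplets survive the carryover.
2. Keep gel filtration, but test skipping cleavage. If tagged protein behaves, you save protease and a day.
3. Try 10 to 40 µM protein against 10 to 15% PEG, and choose a condition comfortably inside the droplet region.
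4. Freeze single-use aliquots at minus 80. Thirty pairs doing three 10 µl reactions at 40 µM need 36 nmol, or about 2 mg for a 50 kDa fusion. Make three times that.
5. Thaw and spin on the day, then hand out supernatant and premixed 2x PEG buffer for mixing in equal volumes, with a no-PEG control.
6. Make chambers from ordinary slides, double-sided tape and coverslips. If droplets spread, block with 1 mg/ml BSA.

Rehearse with a novice on the teaching microscopes, using 40x with the condenser iris partly closed. The tape edge makes a handy focusing target.

If frozen purified protein remains troublesome, freeze cell pellets in January and purify that week. Lysozyme with salt makes a cheap backup, though it needs chilling.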